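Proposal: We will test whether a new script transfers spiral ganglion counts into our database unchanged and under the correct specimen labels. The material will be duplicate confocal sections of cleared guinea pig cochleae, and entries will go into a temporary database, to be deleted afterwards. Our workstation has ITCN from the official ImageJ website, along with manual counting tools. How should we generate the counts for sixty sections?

Review: The obvious fear with an untested script is damage to real records, but you are using duplicates and a disposable database.

An automatic counter also brings its own standard of what to accept, which can bias its totals. Your version of ITCN reportedly lacks a threshold setting and runs at 0.0, giving about 1.6 times the manual count, probably from faint peaks. Anyone estimating neuron numbers would want the UC Santa Barbara version at 0.1, or would scale whole-cochlea means by about 0.63.

For that excess to mislead, though, the conclusion must depend on how many neurons there really are. Yours depends only on whether the number that leaves ImageJ reaches the right row, and 160 tests that as well as 100. Run the installed ITCN with ordinary width and spacing settings, and compare each database entry with its uncorrected output.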